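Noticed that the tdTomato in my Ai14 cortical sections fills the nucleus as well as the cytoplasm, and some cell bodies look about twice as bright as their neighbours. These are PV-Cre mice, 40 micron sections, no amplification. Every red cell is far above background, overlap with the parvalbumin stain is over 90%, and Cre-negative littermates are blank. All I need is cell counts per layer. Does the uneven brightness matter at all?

No, it doesn't matter for cell counts. Ai14 tdTomato is untargeted and normally fills both nucleus and cytoplasm. Twofold differences are expected from cell size, depth in the section and time since recombination, and brightness is not a readout of parvalbumin level. With blank Cre-negative littermates and over 90% overlap, your labelling is working as it should.

Go ahead and count bright and dim cells equally. Choose settings that comfortably capture the dimmest cell bodies and keep them constant across animals. If you automate, check a few fields by hand, mainly for bright neighbours merging into one object.

Draw the layer boundaries from DAPI or another counterstain, count through z-stacks with a consistent rule for cells cut at the edges, and report density per layer, averaged per mouse. The nuclear fill helps here, since each cell gives you one solid object to mark.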